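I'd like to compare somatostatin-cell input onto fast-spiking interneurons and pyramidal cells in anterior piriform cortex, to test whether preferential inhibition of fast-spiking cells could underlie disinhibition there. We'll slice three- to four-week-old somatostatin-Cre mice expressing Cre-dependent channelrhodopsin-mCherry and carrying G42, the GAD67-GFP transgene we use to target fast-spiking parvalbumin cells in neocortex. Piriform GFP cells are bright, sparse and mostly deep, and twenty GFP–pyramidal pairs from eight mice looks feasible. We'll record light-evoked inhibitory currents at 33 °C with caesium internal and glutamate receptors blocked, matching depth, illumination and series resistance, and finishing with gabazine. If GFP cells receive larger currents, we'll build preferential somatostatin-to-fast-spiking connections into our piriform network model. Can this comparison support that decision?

Start with the currents themselves. Pairing at matched depth and illumination handles much of the variation in opsin expression, glutamate blockade removes recruited excitation, and gabazine confirms the currents are GABA-A mediated. Distal pyramidal inputs will be underestimated even with caesium, so you're comparing inhibition as seen at the soma, which is usable if the model treats it that way.

Now, the model needs those GFP cells to be fast-spiking. What tells us they are? Your experience with G42 comes from neocortex. But it's a GAD67 transgene, and GAD67 is expressed across interneuron classes. Its restriction to parvalbumin cells depends on the construct and where it inserted, so it needn't carry over to a three-layered olfactory cortex. Bright, sparse and deep would fit parvalbumin cells, but deep piriform also holds somatostatin cells and regular-spiking multipolar cells.

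Would you notice a mismatch while recording? Probably not, because caesium blocks the potassium channels that make fast spiking recognizable. Overlap with mCherry or a photocurrent surviving gabazine could expose somatostatin cells, but neither would tell you that the others are fast-spiking. So twenty pairs could give a convincing difference for the wrong cell class. And that matters, since inhibiting a dendrite-targeting interneuron would predict a different kind of disinhibition from inhibiting a basket cell.

As it stands, then, the comparison would show stronger input onto G42-labelled cells, whose identity in piriform is still open. Before collecting the pairs, I'd record piriform GFP cells with potassium internal to check spike width, maximum rate and adaptation, and stain sections for parvalbumin, using neocortex as the positive control. Use G42 for the comparison and the model only if those cells prove overwhelmingly to be fast-spiking parvalbumin cells.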